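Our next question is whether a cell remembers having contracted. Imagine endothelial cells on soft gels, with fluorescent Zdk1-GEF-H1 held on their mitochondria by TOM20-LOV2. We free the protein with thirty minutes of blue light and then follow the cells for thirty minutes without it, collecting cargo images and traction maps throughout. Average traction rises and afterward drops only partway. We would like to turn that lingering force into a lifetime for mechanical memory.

First verify, cell by cell, that GEF-H1 went back. Require refilled mitochondria and a bleach-corrected cytosolic signal near its starting level. Our anchor tends to aggregate, so even with LOV2 switched off, stranded cargo could keep driving contraction and imitate memory. Fit traction decay only in cells that pass, and report the exclusions. If few pass, repeat with a spacer of moxBFP and flanking coiled coils between TOM20 and LOV2. Expect to lose about half even so, and at least double your sample. That fraction is thinly supported, so check it in a pilot.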